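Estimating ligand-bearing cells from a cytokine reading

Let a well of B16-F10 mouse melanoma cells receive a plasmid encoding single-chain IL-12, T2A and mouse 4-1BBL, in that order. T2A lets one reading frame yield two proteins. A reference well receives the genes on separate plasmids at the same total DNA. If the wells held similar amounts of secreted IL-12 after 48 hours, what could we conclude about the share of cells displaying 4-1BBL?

Both readings begin with DNA delivery and translation, but then their paths diverge. IL-12 must be secreted, whereas 4-1BBL must enter the membrane and expose its C-terminus outside the cell.

After subtracting negative-control background, define two ratios:

C = IL-12 from the construct / IL-12 from separate plasmids.

L = ligand-positive share with the construct / ligand-positive share with separate plasmids.

Poor delivery lowers both ratios, but a failure confined to the ligand lowers only L. Therefore C cannot determine L, despite the shared transcript. In cultured B16-F10 cells with this gene order, secretion remains good while L falls close to zero.

It follows that each ratio needs its own assay: supernatant ELISA for C and flow cytometry of stained, intact cells for L.

The remedy in these cells is to reverse the order. Encode anchored 4-1BBL without a stop codon or added signal peptide, then T2A, then IL-12 with its signal peptide and stop. L returns to about one and secretion continues, although spleen-cell co-culture activity remains below that of separate plasmids. Build that version and measure both C and L.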